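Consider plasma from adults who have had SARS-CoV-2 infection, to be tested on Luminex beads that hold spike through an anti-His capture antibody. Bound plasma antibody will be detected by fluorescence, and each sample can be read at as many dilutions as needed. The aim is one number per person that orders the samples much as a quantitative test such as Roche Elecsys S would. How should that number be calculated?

The essential step is to keep the height of the signal in the score. To see why, assume that a background-subtracted titration follows a simple saturation curve:

S(c) = P × c / (K + c)

Here c is the plasma fraction, P is the plateau and K is the EC50. Half of the plateau is reached at c = K whatever P may be, so dividing the whole curve by a hundred leaves EC50 untouched. In contrast, S approaches P in concentrated plasma, and the area under the curve (AUC) over a fixed range is proportional to P. Both retain height.

Real plateaus in this assay can lie orders of magnitude apart, for unknown reasons. EC50 agrees weakly or not at all with Elecsys S, whereas single-dilution signal and AUC agree well. That the loss of P causes this failure is an inference. It is the likely explanation, though unreliable fits to weak curves could also be responsible. The procedure is the same either way.

1. Measured fluorescence includes nonspecific binding, so put antigen-free beads in every well.
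2. Signal can drift between runs, so titrate a positive plasma pool on every plate. This also allows calibration against a reference standard.
3. Dilute samples 1/100, which gives near-maximal signal and works, without being a proven optimum. More concentrated plasma adds noise and risks prozone suppression, in which excess antibody lowers the signal.
4. Calculate log(spike-bead signal / empty-bead signal).
5. If you need curves, run eight fourfold dilutions from 1/25 and subtract the empty-bead signal. For each neighboring pair of points, multiply their mean signal by their spacing in log dilution. Add these areas over the same range for every sample to obtain AUC.

Twice the score need not mean twice the antibody. Rank by the 1/100 log ratio, or by AUC when you titrate.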